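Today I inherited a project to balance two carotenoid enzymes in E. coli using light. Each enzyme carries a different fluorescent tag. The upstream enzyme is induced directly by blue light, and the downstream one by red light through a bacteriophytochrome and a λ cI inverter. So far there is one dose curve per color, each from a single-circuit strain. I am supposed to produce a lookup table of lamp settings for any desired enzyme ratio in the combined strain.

Combining the two curves would assume independence, and a correction for protein load might point the wrong way. When the downstream enzyme is off, the inverter is making plenty of cI, which can pull down an unconnected circuit. Turning up red could therefore raise both enzymes and spoil my ratio.

First, I'll write the expected level of each regulator beside every lamp combination. cI should be highest without red, so that is where I provisionally expect the least upstream enzyme at any given blue dose.

Second, I'll check the maps for another cI inverter. Two would share one repressor pool, and either enzyme would need both colors for strong expression.

Third, I'll read both tags over a red-by-blue grid that includes zeros. Pulsed doses count as peak intensity times the fraction of time on. These red sensors can be half activated at 1–2 µW/cm², so I need dim settings, plus a check that strong blue doesn't trigger them.

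Fourth, at a fixed inducing blue dose, I'll take the upstream tag's background-corrected fluorescence per OD and divide its value with red by its value without. A ratio above one points to the repressor, and one below points to the cost of the downstream enzyme. A ratio around one could hide both.

Fifth, I'll repeat this with the red sensor lacking its inverter. Losing the red dependence would implicate the inverter. The light response will flip and maximal output may drop severalfold, so the load won't be matched.

Sixth, I could keep the inverter and delete its tagged enzyme. Suppression should survive while that enzyme's burden disappears. A cI unable to bind DNA would test whether binding matters. Both checks are still only proposals.

The evidence behind my expectation is narrow, and a costly enzyme could reverse the direction. My table will come from the measured grid.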